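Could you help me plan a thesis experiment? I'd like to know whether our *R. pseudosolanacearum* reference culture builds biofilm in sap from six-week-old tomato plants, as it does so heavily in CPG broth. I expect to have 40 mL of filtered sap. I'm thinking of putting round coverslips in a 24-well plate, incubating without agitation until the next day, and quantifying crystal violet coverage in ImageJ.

Plan for a second surface, because plain coverslips in sap can carry only microcolonies and give you a false negative. Run sap against CPG on bare glass first, with growth readings. If sap produces plenty of biofilm, you have your answer. If not, compare bare coverslips with ones coated in carboxymethyl cellulose (CMC)–dopamine. The coating gives roughly six times the coverage in tomato sap, although that is established for only one strain.

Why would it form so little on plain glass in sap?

The surface is part of the cause, since changing it increases biofilm in identical sap. How the coating helps is unsettled. It might resemble the cellulose of vessel walls, or it might just wet better. Whether weaker growth in sap also contributes is unknown.

Set aside about a week for preparation. To sodium CMC, at 10 mg/mL in 0.1 M MES (pH 5.5), add one-third volume of ethanol. Give it 15 minutes with one molar equivalent of DMTMM before adding 0.7 equivalents of dopamine hydrochloride. Keep it stirring in darkness for a day at room temperature. Dialyze in 1% NaCl for two days, then water for three. Freeze-dry, confirm bound dopamine at 280 nm, and store at −20°C.

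Coat your coverslips overnight at 37°C in a 20 mg/mL solution in water, adding 20 µL of 1 M NaOH per mL beforehand. Rinse with water three times and check that the water contact angle has fallen.

Inoculate both surfaces at OD600 0.1, reserving sap for cell-free blanks of each, because ImageJ would count stained coating as biofilm. Following 24 hours at 28°C, aspirate, stain in 1% crystal violet for 25 minutes, and wash three times. Image at least ten fields per condition.

If coating wins after blank subtraction, use it for your thesis. Otherwise, explore nutrients, time and flow next.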